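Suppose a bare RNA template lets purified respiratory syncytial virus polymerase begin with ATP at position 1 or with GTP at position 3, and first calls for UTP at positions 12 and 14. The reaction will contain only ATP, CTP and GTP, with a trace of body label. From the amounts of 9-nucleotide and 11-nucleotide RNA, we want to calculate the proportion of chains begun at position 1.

For faithful copying, length equals last position minus first position plus one. Stopping before position 12 gives 11 nucleotides from position 1 and nine from position 3. Yet this enzyme also makes downstream RNA of the upstream length. Read-through probably explains it, since positions 3 through 13 also span 11, although slippage could add the residues instead.

Length thus cannot fix the origin. The γ phosphate can, because only the initiating nucleotide retains it. Run a matched γ-32P GTP reaction without phosphatase. Unless the 11-mer lacks label at an exposure sufficient to show it, treat the calculated proportion as a maximum.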